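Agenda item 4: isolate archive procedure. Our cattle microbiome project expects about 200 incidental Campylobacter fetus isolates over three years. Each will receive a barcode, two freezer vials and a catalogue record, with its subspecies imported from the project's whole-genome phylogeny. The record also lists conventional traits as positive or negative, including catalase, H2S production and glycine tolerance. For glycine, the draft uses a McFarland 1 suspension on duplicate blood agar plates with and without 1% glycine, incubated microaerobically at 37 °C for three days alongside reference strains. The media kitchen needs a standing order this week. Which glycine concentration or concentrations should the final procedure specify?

Growth on 1% glycine is the conventional test separating Campylobacter fetus subspecies fetus, which tolerates it, from subspecies venerealis, which generally does not. The assumption most easily taken on trust is that one concentration adequately describes each isolate. Tolerance is graded, so a strain whose limit lies near 1% could score either way while the controls behave normally. A series of concentrations would expose such strains and measure their margin.

That would matter if glycine determined the subspecies, but here the assignment comes from the genome phylogeny. A borderline or discordant phenotype therefore cannot misname an isolate. The catalogue field is also simply positive or negative, and its conventional meaning is growth at 1%. Results at 0.5% or 1.5% would not change that entry, although they would multiply plate preparation for about 200 isolates. Any later question about quantitative tolerance can be answered from the frozen vials.

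The remaining concern is whether the test will be read reliably. A heavy inoculum can resemble growth, but the standardised McFarland 1 suspension limits that effect. Poor viability or a faulty atmosphere could mimic inhibition, but either would also affect the glycine-free plates. Over three years, medium batches could vary, which the accompanying reference strains are there to detect, while duplicates reveal isolated plating errors. Three days under microaerobic conditions at 37 °C suits this species. None of these leaves a gap that further concentrations would usefully fill.

Specify 1% glycine only, with the matching glycine-free control plates, and place the standing order as drafted. There is high confidence that this is sufficient for a positive or negative catalogue trait.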